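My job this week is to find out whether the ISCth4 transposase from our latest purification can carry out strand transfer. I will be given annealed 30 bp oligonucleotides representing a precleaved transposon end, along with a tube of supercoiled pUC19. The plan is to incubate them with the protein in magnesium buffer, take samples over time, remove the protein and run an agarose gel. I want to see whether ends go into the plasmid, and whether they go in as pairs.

ISCth4 and a supercoiled plasmid together make me pause. When this enzyme has to join two ends carried on a donor plasmid, the supercoiled form gives no detectable junction, and the donor needs cutting first.

Here, though, my ends are already cleaved and come on short oligonucleotides. There is no donor plasmid and no junction to make. The pUC19 is the target, and supercoiled pUC19 reacts readily with precleaved ends of 26 to 35 bp. Mine are within that range.

An intact circle also gives me the readout I need. Insertion of one end nicks the plasmid and relaxes it, while paired insertion of two ends produces a distinct linear band. If I cut the target beforehand, I would lose that simple distinction.

I will check that the stock is mostly supercoiled, include a tube without protein, and load a little digested pUC19 in its own lane as a size marker. Then I will run the time course on the uncut plasmid as planned and look for an enzyme-dependent linear product.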